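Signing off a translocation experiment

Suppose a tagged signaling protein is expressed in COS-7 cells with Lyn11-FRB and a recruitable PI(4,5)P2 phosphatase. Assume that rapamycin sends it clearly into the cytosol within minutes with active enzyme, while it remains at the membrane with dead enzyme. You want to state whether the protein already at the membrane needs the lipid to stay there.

1. Note which way the result goes. Lyn11-FRB lowers the starting localization of at least one peripheral protein, and neither normalized curves nor dead-enzyme controls reveal this. A lowered baseline makes a failure to respond inconclusive. Here the protein clearly responds, so that difficulty does not arise.
2. Identify what differs between the groups. Both have the anchor and both receive rapamycin, so neither can by itself explain release in only one. The difference is phosphatase activity.
3. Quantify in the ordinary way. Calculate 100 × M/(M + C) from mean membrane and cytosolic intensities, express it relative to each cell's pre-drug value, and plot both groups. This scaling suits a question about the pool that was bound at the start.
4. Keep the claim to that pool. Release does not distinguish direct lipid binding from attachment through a lipid-dependent partner.
5. Accept the result without adding an anchor-free experiment, and report that the bound protein needs PI(4,5)P2 for retention.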